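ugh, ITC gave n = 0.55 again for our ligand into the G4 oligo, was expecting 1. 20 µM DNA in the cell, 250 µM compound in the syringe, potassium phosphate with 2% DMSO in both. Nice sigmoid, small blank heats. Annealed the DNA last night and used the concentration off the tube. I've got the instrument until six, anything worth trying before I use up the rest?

My bet is less DNA than the label says: 11 µM would explain it. Before titrating again:

1. Measure A260 on leftover cell solution that hasn't seen ligand, diluted and ideally unfolded at 90°C, using the sequence's extinction coefficient. Refit with that concentration.
2. Check the compound by absorbance if possible, since a stronger stock also lowers n.
3. If both are right, suspect misfolded or multimeric DNA. Heat an aliquot to 95°C for five minutes, cool over an hour and titrate once, saving some for a native gel.

If n stays near 0.5, keep the rest. One ligand can stack between two quadruplexes, and native MS would test that better than more ITC.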